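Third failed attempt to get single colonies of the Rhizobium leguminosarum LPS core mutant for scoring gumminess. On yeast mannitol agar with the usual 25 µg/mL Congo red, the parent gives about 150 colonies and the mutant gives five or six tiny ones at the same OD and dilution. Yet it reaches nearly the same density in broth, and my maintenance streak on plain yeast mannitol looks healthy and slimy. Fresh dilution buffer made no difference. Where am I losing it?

You are most likely losing it to the Congo red. LPS core defects weaken the outer membrane, so a dose the parent tolerates can inhibit the mutant, and yours grows well in both places where there is no dye.

Make one tenfold dilution series of each strain and spot 10 µL of each step onto the same batch of yeast mannitol agar with 0, 5 and 25 µg/mL Congo red. Incubate at 28°C for up to a week. If the mutant's count recovers without dye, you have your answer. Spread your usual dilution on plain plates that day too, since gumminess needs no stain. Score gloss and stringiness with a loop, comparing with similarly sized parent colonies on the same medium.

If counts stay low without dye, check the culture under the microscope. LPS mutants often clump, giving fewer colonies per OD unit, so mix thoroughly before every transfer. If the cells are dispersed, they may be dying in the diluent, which a fresh batch of the same recipe wouldn't fix. Dilute in growth broth and plate promptly, or simply streak for singles on plain agar.

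Start from the freezer stock, and don't propagate those five or six survivors, as they may carry suppressors.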